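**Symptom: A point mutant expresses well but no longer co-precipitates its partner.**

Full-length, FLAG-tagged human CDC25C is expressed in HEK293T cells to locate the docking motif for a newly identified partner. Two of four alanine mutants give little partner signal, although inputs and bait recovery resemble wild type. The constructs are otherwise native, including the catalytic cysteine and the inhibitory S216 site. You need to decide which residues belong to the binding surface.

Most people first check solubility and, if it is normal, call both residues contacts. That check can miss a substitution that increases S216 phosphorylation and suppresses binding indirectly. How often this happens is unknown, so test your own mutants.

**Remedy:** Confirm the site's numbering in your isoform, then put all four substitutions on an S216A background. Run these beside the four singles, wild type and S216A alone. Probe the ten precipitates for FLAG, partner and phospho-S216, using S216A to verify antibody specificity. Divide the partner and phosphorylation signals by FLAG. Judge singles against wild type and doubles against S216A, which may itself bind more strongly.

**Interpretation:**
- Raised phosphorylation with restored binding in the double points to regulation, and the residue is not essential.
- Incomplete restoration leaves both regulatory and contact roles open.
- Failure on both backgrounds supports a contact once misfolding is excluded.

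**Follow-up:** Test another partner for selectivity, and assay downstream signalling separately. Phosphatase activity is a poor guide to whether the partner binds.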